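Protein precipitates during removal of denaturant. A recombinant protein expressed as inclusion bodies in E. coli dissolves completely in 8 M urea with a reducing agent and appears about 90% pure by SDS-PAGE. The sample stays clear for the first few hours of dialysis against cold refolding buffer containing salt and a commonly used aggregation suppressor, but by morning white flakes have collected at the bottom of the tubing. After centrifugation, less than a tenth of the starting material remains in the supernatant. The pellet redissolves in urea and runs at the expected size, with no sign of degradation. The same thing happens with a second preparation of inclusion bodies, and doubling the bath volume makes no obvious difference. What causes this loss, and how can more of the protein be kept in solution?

The likeliest cause is aggregation of folding intermediates, because dialysis holds concentrated protein for hours at urea levels where it is partly folded and sticky. Try these fixes in order:

1. Lower the protein concentration. Drip it into stirred, cold buffer containing 0.5 M arginine to reach 0.02 to 0.05 mg/mL, leave overnight, then dialyse.
2. If it has disulfides, remove the reductant and refold with 3 mM reduced and 0.3 mM oxidised glutathione at pH 8 to 8.5, so wrong pairings can reshuffle. Pellet oligomers seen only on a nonreducing gel point to this problem.
3. Keep the pH at least one unit from the pI, where solubility is lowest. If your suppressor is arginine free base, try adding it last and leaving the pH near 10, since the alkalinity itself may limit aggregation. High pH damages some proteins, so compare with a portion titrated to pH 8.

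Compare conditions in 1 mL trials, measuring soluble protein and activity. If all fail, try on-column refolding or soluble expression as an MBP fusion at 18 °C.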